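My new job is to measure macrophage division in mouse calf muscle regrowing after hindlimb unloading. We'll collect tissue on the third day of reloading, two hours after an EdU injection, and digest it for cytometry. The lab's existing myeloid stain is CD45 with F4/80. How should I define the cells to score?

The usual worry is that cells labelled in marrow will migrate in, but two hours leaves little time for that.

What bothers me is relying on one marker while the tissue's population turns over. Cells that were absent when a marker earned its reputation may carry it too, and their activity gets counted as the target's. The driver Atoh1-CreERT2 marks touch-sensing Merkel cells in skin, but in the mouth it can label mostly other pressure-responsive cells.

In cold-exposed brown fat, F4/80 includes monocyte-derived dendritic cells, and dendritic cells probably provide most of the proliferation signal. If that happens in my muscle, I'll overestimate macrophage division. It's only a suspicion, since macrophages do divide in other settings.

EdU in an F4/80+ gate won't establish which cell divides, so I'll settle identity first. I'll exclude eosinophils and monocytes, call CD64+MerTK+ cells macrophages, and look for CD11c+MHCII+ dendritic cells in the remainder. Then I'll back-gate the EdU+ cells and compare each subset with normally loaded controls. If macrophages really divide more, their labelling should still rise once dendritic cells are out.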